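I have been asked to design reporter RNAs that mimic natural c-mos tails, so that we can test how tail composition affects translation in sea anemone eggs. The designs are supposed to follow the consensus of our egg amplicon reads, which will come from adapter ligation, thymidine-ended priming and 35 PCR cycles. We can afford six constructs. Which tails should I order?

The reporters only mimic nature if the consensus does. With this preparation, c-mos tails appear to start with U about as often as with A, while other methods show much less U. Chances are that copying the amplicons would build an exaggeration into my constructs, and recalculating the consensus from those reads could not rule that out.

I first need ribodepleted RNA-seq from the same egg stage. I will locate the UTR end using the genome, collect a few dozen reads crossing into the tail, and divide each position's U count by the tails that extend that far.

If U approaches half at the first position there too, it has independent support, and matched reporters with and without it are worth buying. If it comes to a few percent, I will log the enrichment as unresolved and leave it out of the design, without treating the RNA-seq percentage as exact. If too few reads cross the junction, I will get another independent library.

For now, I will order the pure A control and hold the other five constructs until I have that count.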